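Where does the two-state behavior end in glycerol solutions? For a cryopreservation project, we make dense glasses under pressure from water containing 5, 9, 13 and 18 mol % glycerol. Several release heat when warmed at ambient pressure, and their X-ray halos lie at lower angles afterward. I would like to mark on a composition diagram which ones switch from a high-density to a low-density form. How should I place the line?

Best answer: Find the concentration at which the pressure-annealed dense glass loses its separate, lower glass transition. Heat release and halo displacement can persist beyond that point, because a solute-dominated glass also expands once it becomes mobile. Relying on them could put your line too high.

1. Extend the series with pure water and a concentrated glycerol reference.
2. Pressure-anneal each glass. A route used for LiCl is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Confirm that your samples stay amorphous.
3. Heat barely past the first exotherm, avoiding crystallization. Anneal for 30 minutes near 128 K to bring out any weak low-density transition, then cool and rescan. These temperatures may need adjusting for glycerol.
4. Enlarge both traces. A lower transition before the exotherm, followed by a different one on rescanning, supports polyamorphism. The same large transition twice, resembling the concentrated reference, indicates relaxation. Never classify from the rescan alone, since polyamorphic samples can have a large step there too.
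5. Vary the heating rate q from 10 to 50 K/min and fit ln q = constant − E/(R·Tg), with Tg the onset and R the gas constant. As rough guides from LiCl, the activation energy E is 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.
6. Take diffraction patterns about every 2 K. Coexisting halos and a jump support polyamorphism, while a glide over roughly 10 K favors relaxation. Wide halos can merge into apparent drift, so the calorimetry has to concur.

Mark relaxing samples as relaxing continuously, without calling their product low-density amorphous ice. Your boundary may fall around 10–15 mol %, but the literature is mixed and these criteria may not transfer fully. Check with fresh samples on either side of your line.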